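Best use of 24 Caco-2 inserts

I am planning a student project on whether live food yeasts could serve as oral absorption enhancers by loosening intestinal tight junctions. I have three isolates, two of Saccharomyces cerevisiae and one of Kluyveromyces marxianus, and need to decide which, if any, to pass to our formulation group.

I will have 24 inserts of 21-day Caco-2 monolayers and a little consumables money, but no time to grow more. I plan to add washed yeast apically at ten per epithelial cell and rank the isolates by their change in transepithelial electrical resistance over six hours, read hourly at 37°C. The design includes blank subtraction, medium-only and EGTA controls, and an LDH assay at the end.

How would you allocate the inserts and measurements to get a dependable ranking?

Your formulation group needs an isolate that lets a drug through, whereas resistance tells you how easily small ions cross. Ions pass largely through narrow claudin pores, while something the size of a peptide needs rarer, larger openings. An isolate could therefore give the biggest resistance drop without being the best enhancer, and extra replicates would only make that misleading ranking more precise.

Your controls cover several other worries. Reading at 37°C limits temperature artefacts, medium-only wells capture drift from repeated handling, and EGTA shows that the junctions can open. LDH should reveal substantial cell killing. None of these shows that a drug-sized molecule crosses, but you can measure that in the same inserts, so I would spend the money on 4 kDa FITC-dextran.

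Ten yeasts per cell is also only the starting dose. K. marxianus may well outgrow the other two at 37°C, and fermentation could acidify the small apical volume. Washing removes old metabolites but does not stop new ones forming. Acid could both disturb the barrier and dim fluorescein, making resistance and apparent flux disagree. A dose series would be interesting, but it would leave too few inserts per group to rank anything.

I would give five inserts to each isolate, six to medium alone and three to EGTA, balancing starting resistance across groups and using a separately grown yeast culture for each replicate. Use cell-free inserts for blanks. Add dextran apically at about 1 mg/mL with the treatments, keep your hourly readings and final LDH, and sample basolaterally at two, four and six hours, replacing the volume and correcting for it. Read those samples and their standards in the same well-buffered diluent, and check apical pH at the end so you can recognise an effect that may simply be acid.

Rank by dextran permeability, with resistance as supporting evidence. I am fairly confident this will expose a large effect, though one batch of monolayers will not reliably separate close competitors. Pass on an isolate only if it clearly raises flux without raising LDH, and be prepared for the answer to be none.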